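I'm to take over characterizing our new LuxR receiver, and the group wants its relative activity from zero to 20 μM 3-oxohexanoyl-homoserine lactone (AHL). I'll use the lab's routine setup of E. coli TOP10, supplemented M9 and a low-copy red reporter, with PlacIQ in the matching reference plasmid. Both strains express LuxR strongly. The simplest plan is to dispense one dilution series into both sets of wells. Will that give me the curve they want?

The thing to think about is whether the inducer will move my denominator. These reference cells will contain both LuxR and AHL, and that combination represses some promoters. With J23101, I would expect to lose about three quarters of the reference output at my top dose, and the receiver would look four to five times too strong. J23102 and J23104 are also repressed, though more weakly.

Our reference is PlacIQ, however, and LuxR leaves it unaffected even with 20 μM AHL. That holds for TOP10 in supplemented M9 with a low-copy red reporter and plenty of LuxR, which is exactly what I'll be running. I have no reason to redesign the plate or add a pilot experiment.

I'll blank the fluorescence F and optical density OD, work out S = (dF/dt)/OD, and average it through exponential phase. Relative activity is then S(receiver)/S(PlacIQ) at each dose. My write-up will name the reference and say that it had both LuxR and AHL. Both sets of wells get the same dilution series, as planned.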